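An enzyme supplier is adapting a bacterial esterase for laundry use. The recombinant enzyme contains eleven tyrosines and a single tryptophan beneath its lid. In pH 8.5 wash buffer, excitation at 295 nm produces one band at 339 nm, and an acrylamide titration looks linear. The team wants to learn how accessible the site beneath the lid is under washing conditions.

A quick report would call the tryptophan partly exposed, assigning to one residue light that may come from several. Following the signal from its source shows what is needed.

1. Tyrosine ionizes with a fraction f = 1/(1 + 10^(pKa − pH)). At pH 8.5, a pKa of 10.5 gives about 1%, but a pKa of 8, possible within a protein, gives about three quarters.

2. Tyrosinate absorbs at 295 nm and emits at 340-345 nm. The buffer-corrected spectrum is therefore F(λ) = W(λ) + Y(λ), with tryptophan contributing W and tyrosinate Y. These broad bands can merge, dragging a buried tryptophan's apparent peak toward 345 nm.

3. Let a be tryptophan's share of the unquenched light, and let KW and KY be the quenching constants. At acrylamide concentration [Q], F/F₀ = a/(1 + KW[Q]) + (1 − a)/(1 + KY[Q]).

4. At low [Q], this becomes F₀/F ≈ 1 + (aKW + (1 − a)KY)[Q]. The plot looks straight, yet its slope can lie above or below KW.

5. One slope cannot determine three unknowns, so the essential step is to measure Y separately. Replace the tryptophan and scan the variant at matched concentration, pH and settings. If it hardly emits, a is near 1 and the ordinary reading holds.

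6. If it emits, fit a pKa to its 295 nm absorbance across pH, with free tyrosine as a reference. A rise near the working pH supports tyrosinate without proving it, so check for impurities and unfolding.

7. Mutation can alter Y, making subtraction approximate. Avoid exciting the background instead. Grow a tryptophan auxotroph carrying the original gene, wash it, starve it for about 30 minutes, add 7-azatryptophan and induce.

8. Excite the labelled esterase at 310-320 nm and detect near 380 nm. Confirm that its kinetics are preserved and that unlabelled enzyme gives no band.

Repeating the acrylamide titration now gives a slope that belongs to the site beneath the lid.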